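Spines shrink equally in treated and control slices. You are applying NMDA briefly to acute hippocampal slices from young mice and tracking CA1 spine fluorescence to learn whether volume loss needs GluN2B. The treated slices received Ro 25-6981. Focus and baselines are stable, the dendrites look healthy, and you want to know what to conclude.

The usual response is to raise the dose or declare GluN2B unnecessary, but both overlook how the drug works. Ro 25-6981 reduces current allosterically, whereas shrinkage follows agonist binding to GluN2B and needs no ion flow. Even halving the current leaves it intact.

Repeat the experiment with 2 µM conantokin-G, which competes for the GluN2B glutamate site. Preincubate for 40 minutes and maintain it throughout imaging. Expect much less shrinkage than with vehicle at 50–60 minutes after NMDA. Confirm genetically where possible, since the peptide's selectivity is not fully established.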